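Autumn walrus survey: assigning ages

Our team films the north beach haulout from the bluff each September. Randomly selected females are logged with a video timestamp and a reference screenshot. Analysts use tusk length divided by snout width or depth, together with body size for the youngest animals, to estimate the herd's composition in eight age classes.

1. Inspect 40 seconds on each side of the timestamp. Even an attractive screenshot can hide tilt that shortens tusks and lowers ages.

2. Measure where the tusk is closest to square with the sight line, because that view loses the least length.

3. Without footage, report 0–2, 3–5 and 6+ years and flag the youthful bias. Better views may change roughly a third of fine assignments but few broad ones.

4. Compare screenshot and best-frame scores for a subset, because those expectations rest on limited evidence.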